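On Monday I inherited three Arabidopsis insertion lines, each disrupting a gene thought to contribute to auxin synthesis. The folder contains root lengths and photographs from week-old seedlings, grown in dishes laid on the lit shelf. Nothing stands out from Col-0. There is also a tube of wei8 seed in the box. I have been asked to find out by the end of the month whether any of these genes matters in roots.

Would those dishes have revealed a weak defect at all? Even wei8 has roughly normal root length when grown flat in the light, so I cannot clear these genes yet.

I need vertical plates, with three days of darkness followed by four of continuous light. That should give wei8 the disoriented roots and degenerating meristems I would normally associate with wei8 tar2. Orientation matters greatly, since the same schedule on flat plates mainly just shortens its roots.

I will put Col-0, wei8 and all three lines on each replicate plate, stratify for three days at 4°C, give two hours of light, and start the schedule at 22°C. On day seven I will photograph them undisturbed, divide each root's downward reach by its length, and examine propidium iodide-stained tips by confocal microscopy.

The evidence comes mostly from one mutant in one laboratory, so I will read the controls first. If they look alike, I must compare orientations and schedules before trusting a negative. Any positive will still need auxin measurement or rescue.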